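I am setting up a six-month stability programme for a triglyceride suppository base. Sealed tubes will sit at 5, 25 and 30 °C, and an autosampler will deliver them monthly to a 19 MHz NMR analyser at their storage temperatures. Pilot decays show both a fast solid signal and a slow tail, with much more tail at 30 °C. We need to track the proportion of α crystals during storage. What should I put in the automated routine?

Avoid automating a fit with just one term per phase. Its α Gaussian can soak up poorly described β/β′ signal, so your warm, partly melted tubes could falsely look α-rich.

Have the analyser collect about 100 µs of free induction decay, then CPMG echoes through the entire tail. Process both together with non-negative least squares on fixed shapes.

Permit α only as exp[−½(t/T)²] with 20 uniform T values spanning 11–13 µs. Describe β/β′ with exp[−½(Bt)²]·sin(At)/(At), using 40 uniform A values spanning 0.145–0.190 rad/µs. Before starting, optimise B on well-tempered fat and store it; 0.060–0.067 µs⁻¹ is typical. Add three banks of 100 logarithmically spaced exponentials. Count 17–45 µs toward β/β′, 50 µs–2 ms as semisolid and 2 ms–1.2 s as liquid. Export each class's amplitude divided by the total.

Load replicate tubes and treat the trends as semi-quantitative. These ranges were developed for cocoa butter, so compare fresh and aged base with X-ray diffraction. You will also need diffraction to detect any conversion of β′ to β.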